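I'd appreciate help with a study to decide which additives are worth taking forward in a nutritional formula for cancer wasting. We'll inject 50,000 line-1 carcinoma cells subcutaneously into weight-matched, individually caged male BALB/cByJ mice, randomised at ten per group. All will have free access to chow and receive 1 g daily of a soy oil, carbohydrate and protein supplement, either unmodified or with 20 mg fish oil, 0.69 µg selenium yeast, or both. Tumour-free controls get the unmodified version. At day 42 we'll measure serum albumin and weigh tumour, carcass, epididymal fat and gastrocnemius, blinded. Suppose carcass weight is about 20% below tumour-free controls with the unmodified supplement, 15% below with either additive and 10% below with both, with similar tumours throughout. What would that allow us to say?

Let's put the deficits side by side: 20% with the base supplement, 15% with either additive and 10% with both. Each additive recovers about five points, and together they recover ten, which is what simple addition predicts. Tumours are similar, so reduced tumour burden is an unlikely explanation.

Could we just be seeing extra food? The fish oil provides about 0.18 kcal against a daily intake of roughly 10–15 kcal, and even less extra if it replaces soy oil. Selenium yeast provides essentially none. Appetite could matter more, since a modest sustained change in chow intake could account for a gram or two of carcass. But we are choosing ingredients for a wasting formula, and helping an animal keep eating would be a useful way to work. Intake therefore affects our explanation without undermining the choice. With individual cages we can easily weigh leftover chow and supplement, and save pair-feeding for a mechanistic study.

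Next, is the retained weight useful tissue? In a roughly 25 g mouse, ten points is about 2.5 g, which would take substantial fluid retention to mimic. We have no reason to expect that from these additives, and gastrocnemius and fat weights will show what was preserved, with albumin as supporting evidence.

So, provided the differences are reasonably precise, we can say that each additive lessens carcass loss in this model and that the combination does best, roughly halving the deficit without shrinking the tumour. We should take the combination forward, describing its effect as consistent with additivity. We haven't shown synergy or an effect independent of intake, and a claim of muscle preservation rests on the gastrocnemius data. Before scaling the dose, let's confirm that 0.69 µg means elemental selenium, since that mass of yeast would add almost nothing to what chow supplies.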